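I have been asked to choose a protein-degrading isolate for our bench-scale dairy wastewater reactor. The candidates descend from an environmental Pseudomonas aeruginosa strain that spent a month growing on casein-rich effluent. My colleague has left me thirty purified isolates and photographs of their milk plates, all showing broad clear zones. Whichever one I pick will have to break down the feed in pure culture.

Those zones mostly show LasB activity. An rpoS mutant would look equally good while depending on its neighbors' aminopeptidase, then struggle alone in my reactor.

I'll look for failure to grow on N-acetyl-L-glutamate as the only nitrogen source, using 0.5% in ammonium-free M9 agar with 0.5% sodium pyruvate. After 24 hours at 37°C, marginal growth counts as failure against wild-type and rpoS controls.

That test comes from PAO1 and needs revalidating here. I'll sequence rpoS and measure solo casein growth in some rejects and, especially, in my favorites.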